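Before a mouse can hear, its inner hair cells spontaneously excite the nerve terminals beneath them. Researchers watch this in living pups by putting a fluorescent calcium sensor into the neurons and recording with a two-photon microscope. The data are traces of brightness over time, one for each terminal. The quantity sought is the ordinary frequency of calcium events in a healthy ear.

An event's signal grows in proportion to the amount of indicator, whereas photon noise grows with its square root. Detectability therefore scales roughly as fractional response × √expression. It follows that a better sensor, sparsely expressed, can reveal fewer events than an older, abundant one.

Accordingly, count events per minute in a transgenic such as Snap25-GCaMP6s. With neonatal AAV delivery of jGCaMP8f, allow for counts around an order of magnitude lower. Expression has not been isolated as the cause, so test your own traces for rates that fall as baseline brightness falls.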